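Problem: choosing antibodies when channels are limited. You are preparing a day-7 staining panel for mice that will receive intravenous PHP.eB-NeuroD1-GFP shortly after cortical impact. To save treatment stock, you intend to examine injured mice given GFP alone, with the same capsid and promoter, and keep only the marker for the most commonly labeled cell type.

Solution: Pilot both vectors before dropping any marker. After stroke, endothelium makes up around half of this reporter's labeled cells at one week, against roughly 1% for NeuroD1-GFP, which chiefly labels neurons. Trauma might produce a similar split.

Inject about three impacted mice per vector, matching the treatment dose, route and timing, and add healthy reporter mice to gauge the injury's effect. At day 7, compare GFP, CD31 (endothelium), NeuN (neurons) and NeuroD1 in matched regions, using adjacent sections if necessary. Select the final panel from the NeuroD1-GFP sections.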